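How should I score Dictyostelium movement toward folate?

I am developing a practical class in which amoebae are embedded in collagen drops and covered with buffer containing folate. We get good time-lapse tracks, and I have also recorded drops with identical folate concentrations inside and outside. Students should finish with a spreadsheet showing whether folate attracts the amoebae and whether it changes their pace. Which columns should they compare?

Have them compare four kinds of drop: folate outside (A), absent (B), on both sides (C), and inside only (D). Use one frame interval and one scoring period. For each kind, calculate V, the average change in distance from the center per minute, and S, the average path length per minute.

Attraction is V(A) − V(B), with uncertainty estimated across independent cultures. V(B) should sit near zero, and a negative V(D) shows that direction follows the folate. The change in pace is S(C) − S(B).

Students will want to calculate V(A) − V(C), but identical additions can leave less free attractant inside the drop. The gel might bind it, and Dictyostelium also breaks folate down. Amoebae in C could then be following a real outward gradient, so the subtraction would shrink the attraction you want to demonstrate.

This caution comes from limited neutrophil observations, and binding has not been tested, so give V(C) its own column. If it shows no drift, subtracting is harmless. If it is positive, similar values in A and C do not disprove attraction.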